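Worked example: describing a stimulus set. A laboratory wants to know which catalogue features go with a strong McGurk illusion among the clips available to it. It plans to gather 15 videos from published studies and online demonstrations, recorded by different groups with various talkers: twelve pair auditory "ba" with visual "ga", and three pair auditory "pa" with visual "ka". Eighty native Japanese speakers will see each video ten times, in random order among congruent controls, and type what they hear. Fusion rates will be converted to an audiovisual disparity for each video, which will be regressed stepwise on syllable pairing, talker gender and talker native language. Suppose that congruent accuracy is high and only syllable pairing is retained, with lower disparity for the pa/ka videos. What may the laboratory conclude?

Each participant supplies 150 incongruent trials, a manageable session, and each video receives 800 responses. Japanese listeners often fuse relatively weakly, so rates could approach the floor. Yet even 5% fusion gives about 40 fused responses per clip, and a floor would tend to compress differences rather than create the one found. High congruent accuracy argues against unintelligible recordings, while random order spreads fatigue across clips.

The scarcer resource is videos. Only three carry pa/ka, and their talkers, sound quality and synchronisation may differ from those of the other twelve. Such differences could rival a syllable effect, which would matter for a claim that the syllables cause stronger fusion. The stated aim, however, is to describe the available clips, and the association holds for those whatever produces it. The individual values will show whether all three contribute.

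The laboratory may conclude that, among these 15 clips and for these Japanese listeners, the pa/ka videos have lower estimated disparity and give a stronger McGurk illusion on average, making pairing the useful catalogue feature for choosing among them. Talker gender and native language added no detectable predictive value, although so few clips cannot show that they are irrelevant, or that newly recorded pa/ka clips would have the same advantage.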